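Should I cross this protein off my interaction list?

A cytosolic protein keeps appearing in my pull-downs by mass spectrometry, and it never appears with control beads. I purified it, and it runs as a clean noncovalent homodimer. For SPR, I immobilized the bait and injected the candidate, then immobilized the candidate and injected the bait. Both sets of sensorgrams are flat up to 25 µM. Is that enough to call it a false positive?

Not yet, because both orientations tested the dimer. Lysate can contain free subunits, while concentrated purified protein is mostly assembled. If your bait recognizes the face where the subunits meet, its site was buried both times. Split the dimer on the chip and try again.

1. If possible, run untreated lysate through size exclusion and locate the candidate by mass spectrometry. Elution at monomer size suggests free subunits were available.
2. Amine-couple the candidate at low density with light activation, so most dimers attach through one subunit. Record the immobilized response, and confirm your negative without acidic regeneration.
3. Inject 10 mM glycine for 30–60 seconds, then restore running buffer. Start at pH 3 and move toward pH 2 only as needed.
4. Check that the immobilized response settles at half its original value. This is your evidence that monomers remain. A smaller loss suggests incomplete dissociation, multiple tethers, or dissociation during coupling.
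5. Inject bait again from about 0.05 to 25 µM. For one site per subunit, Rmax = remaining immobilized response × bait mass / subunit mass.
6. Rule out acid-induced stickiness. Unrelated analytes should not bind this surface, and bait should not bind an unrelated acid-treated protein.
7. For independent support, inject candidate peptides of 15–20 residues, from inside and outside the interface, over immobilized bait. Screen at 20 µM, then titrate.

Keep the hit if binding is specific and concentration dependent, and record which form binds. Cross it off if the verified monomer is also negative. If you cannot verify dissociation, it remains unresolved.

The evidence for monomer-only binding is thin, so nobody can give you the odds for your protein. The test is unsuitable for subunits that are covalently linked or unfold irreversibly, and a positive proves neither native folding nor function in cells.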